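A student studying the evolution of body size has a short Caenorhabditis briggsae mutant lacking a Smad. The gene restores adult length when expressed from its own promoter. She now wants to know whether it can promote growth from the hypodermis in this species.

Length gain reflects the tissue, the promoter's output, and signaling elsewhere. Zero gain therefore cannot be blamed on the tissue alone. In C. elegans, the collagen promoters rol-6 and dpy-7 can function hypodermally yet fail at Smad rescue, so try elt-3 first.

Because a hidden contribution can surface when the pharynx also expresses the Smad, compare pharyngeal drivers with and without any unsuccessful construct, using 100 × (transgenic mean / sibling mean − 1). A larger gain suggests hypodermal involvement.

Evidence is inconsistent even in C. elegans, so verify expression and compare promoters in C. briggsae.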